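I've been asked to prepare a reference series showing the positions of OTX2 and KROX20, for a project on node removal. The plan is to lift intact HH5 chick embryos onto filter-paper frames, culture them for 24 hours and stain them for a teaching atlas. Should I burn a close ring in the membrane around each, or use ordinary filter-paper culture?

I'll be reading positions after a day of unrestrained growth, which gives me pause. When a growing sheet has been split, its parts can move separately and exchange places. That happens in loosely held node-free explants, where the neural halves collide and protrude backwards into the midline slot, often leaving OTX2 behind KROX20.

But that movement needs separated halves and a gap to enter. My embryos keep their node and streak, so they have neither. They also aren't serving as matched controls for confined explants, since the atlas only has to show normal anatomy.

Ordinary filter-paper culture it is. I'll mount them without burns, incubate for the day, and photograph the stains with anterior at the top, expecting OTX2 ahead of KROX20.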